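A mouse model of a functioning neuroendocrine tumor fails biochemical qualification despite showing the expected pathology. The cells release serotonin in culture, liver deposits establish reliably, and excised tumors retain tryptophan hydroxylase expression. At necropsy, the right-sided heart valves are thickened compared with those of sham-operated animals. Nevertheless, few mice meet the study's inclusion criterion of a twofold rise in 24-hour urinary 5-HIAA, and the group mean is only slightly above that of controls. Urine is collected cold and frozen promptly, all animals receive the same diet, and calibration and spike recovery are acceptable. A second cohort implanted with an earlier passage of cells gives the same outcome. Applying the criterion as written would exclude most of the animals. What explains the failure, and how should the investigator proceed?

Most likely the model is functioning and the criterion is unsuitable for it. In mice with serotonin-producing liver tumors, urinary 5-HIAA can stay near control levels while urinary serotonin rises and the valves remodel. Urinary 5-HIAA works clinically because humans dispose of most serotonin by oxidation to that metabolite. Mice may send the excess through other routes, notably glucuronidation, which a 5-HIAA assay misses. Against the background from the host gut, the tumor can therefore release meaningful amounts without doubling urinary 5-HIAA. Liver deposits also drain straight to the right heart, so the valves can be heavily exposed despite a modest rise in total output.

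The investigator should suspend exclusions and measure serotonin itself in the stored 24-hour urine by electrochemical HPLC or LC-MS/MS, validated for trace concentrations. Compare log(serotonin/creatinine) with shams and plot it against valve thickness or volume. It does not outperform 5-HIAA in every model, so check both in the same samples. A large rise in conjugates, measured by assaying before and after beta-glucuronidase treatment, would support the metabolic explanation.

Raised blood serotonin would confirm systemic excess, but peripheral values can be normal, probably because the lungs clear it first. About 20 to 50 µL of EDTA whole blood, frozen with ascorbate, is enough for LC-MS/MS and avoids the platelet release artifacts of plasma serotonin. Sample the right ventricle in separate animals, since puncture can damage the valves. Plasma 5-HIAA and, for human cells, human chromogranin A are useful additions.

Two alternatives deserve a check. Incomplete collection can obscure a difference in such small urine volumes, in which case correcting for creatinine should improve separation. Secretion may also be modest at the time of qualification, in which case markers should track tumor burden and rise with later sampling. If all urinary and circulating markers stay normal, measure tumor serotonin content and have the valves rescored blind, since enzyme expression does not prove secretion and oblique sections exaggerate thickness. Preventing the valve lesions with a tryptophan hydroxylase inhibitor such as telotristat would be the strongest causal test.

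The criterion should then be formally amended to require confirmed engraftment plus a validated marker (urinary serotonin/creatinine, if it separates the groups) above the sham range, fixed before treatment allocation and tested in an independent cohort. The original failure should be reported, and there is no reason to try a third passage.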